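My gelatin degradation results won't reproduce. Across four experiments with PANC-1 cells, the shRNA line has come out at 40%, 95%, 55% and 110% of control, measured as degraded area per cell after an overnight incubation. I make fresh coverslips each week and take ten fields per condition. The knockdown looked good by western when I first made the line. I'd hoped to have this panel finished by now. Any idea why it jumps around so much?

My best bet is sampling noise, compounded by an overnight endpoint. A few cells do most of the degrading, so ten fields can be dominated by one or two. These results don't yet establish a phenotype.

1. Sampling is quickest to check. Plot your existing data by field and see whether a few fields drive each mean. Next time, image 100 to 200 cells per condition across three coverslips, choosing fields blind to the gelatin, and also score the percentage degrading.

2. The knockdown may have drifted. Blot the current cells, thaw an early vial, maintain selection and collect lysate alongside every assay.

3. Coating may vary. If raw control values swing between weeks, suspect this or cell state. Use fresh glutaraldehyde and one coating batch per experiment.

4. Cell state and timing may differ. Match passage, confluence and serum lot, and seed sparsely. Compare 8 and 16 hours, since cells wander away from their holes overnight.

I'd do the blot and replotting first, then three repeats with a GM6001 control at 10 to 25 µM to define background. PANC-1 can be weak degraders, so if controls barely exceed that, the ratio will always be unstable. If it still jumps with confirmed knockdown, try a second hairpin or siRNA before concluding that there's little effect.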